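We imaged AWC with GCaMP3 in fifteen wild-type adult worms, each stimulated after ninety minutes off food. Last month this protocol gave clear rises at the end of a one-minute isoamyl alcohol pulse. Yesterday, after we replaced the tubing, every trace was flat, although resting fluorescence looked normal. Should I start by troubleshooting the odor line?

Flat traces arise when the neuron is unresponsive, the stimulus never arrives, or the recording misses the signal. Adults taken straight from food can lack this response altogether, but yours had ninety minutes without food, an interval that already works for you. Go ahead with the odor line. Run dye to confirm switching at the nose, clear any bubbles, prepare fresh odor and repeat with the same timing. The feeding effect varies between labs, so check it with fed and starved groups if you ever consider dropping the wait.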